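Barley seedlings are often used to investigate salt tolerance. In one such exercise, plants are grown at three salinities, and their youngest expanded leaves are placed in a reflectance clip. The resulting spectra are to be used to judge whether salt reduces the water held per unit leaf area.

Measure both sides of each leaf, since orientation can masquerade as hydration. Wheat flag leaves reflect more near-infrared and less 1600 nm light from below, so indices contrasting these bands read wetter there, although the strong water bands indicate the upper side. Structure or composition is probably responsible. Barley needs its own check: compare sides with a paired test for every index at each salinity. Restrict biased indices to one side, or obtain water thickness by fitting the PROSPECT model. That estimate appears unaffected by side in wheat, but confirm this here.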